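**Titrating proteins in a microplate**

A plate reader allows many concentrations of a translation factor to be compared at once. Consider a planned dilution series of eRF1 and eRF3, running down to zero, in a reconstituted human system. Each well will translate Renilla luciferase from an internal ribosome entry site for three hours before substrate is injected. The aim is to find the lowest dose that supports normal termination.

Reserve part of each well for a Western blot, and judge the dose by product size as well as brightness. Over several hours, a purified human system makes nearly as much active luciferase without release factors as with them, although some product runs as slower, RNase-resistant bands. A flat luminescence curve can therefore make an inadequate dose look sufficient.

Because laboratories report differing results, test the two ends of the series first, using the incubation time and magnesium concentration intended for the plate. Include a well without eEF2 to define background. Use an N-terminally tagged reporter and a gel able to separate the expected extension, calculated as 0.11 kDa for each codon up to the next in-frame stop or the transcript end. Search the full lane, and pool replicate wells if the upper bands are weak.

A steep loss of light at zero dose justifies titrating by luminescence. No change in either readout calls for a direct peptide release assay and a contamination check. If the wells stay bright but the product shifts, blot the series and choose the lowest dose whose band pattern matches the fully supplied reaction.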